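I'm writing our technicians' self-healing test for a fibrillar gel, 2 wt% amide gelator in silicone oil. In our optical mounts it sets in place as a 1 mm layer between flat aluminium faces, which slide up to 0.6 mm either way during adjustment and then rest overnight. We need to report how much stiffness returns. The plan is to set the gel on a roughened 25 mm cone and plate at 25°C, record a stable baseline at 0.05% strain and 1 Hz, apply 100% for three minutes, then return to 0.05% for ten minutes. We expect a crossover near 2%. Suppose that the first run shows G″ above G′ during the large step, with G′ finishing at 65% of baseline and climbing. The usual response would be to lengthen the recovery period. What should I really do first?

A modulus that is still climbing tells me that 65% is only the ten-minute value. Before spending instrument nights on it, though, I want to know whether the test inflicts the kind of damage that the mounts do. Sliding 0.6 mm across a 1 mm layer gives 60% strain, about 30 times the expected crossover, while the test applies about 50 times. Both should be well beyond yielding, and G″ exceeding G′ supports that for the test. Three minutes at 100% is probably harsher than an adjustment, but it is a reasonable standard challenge. A gentler step just above the crossover would represent full travel less well.

Could the apparent breakdown be slip? The surfaces are roughened and the gel sets against them, which is the appropriate defense, and nothing reported points to detachment. Setting it in place also matches the mounts and avoids a baseline already damaged by loading. The cone gives nearly uniform strain, as sliding flat faces do. Its narrow central gap could confine the fibrils, but that region contributes little torque. Edge fracture could lower the apparent recovery, although incomplete recovery at ten minutes is no evidence that it has happened, so it merits only a look at the rim.

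Could the rise be something other than healing? The stable baseline argues against unfinished gelation, and ordinary silicone oil evaporates negligibly at 25°C. The 0.05% probe is forty times below the expected crossover and already gave a steady reading, so it is unlikely to hinder rebuilding. Broken fibrils may never reconnect fully, but that is what the test should measure, and I cannot infer the final value from the early climb. Since the mounts rest overnight, that is the interval that matters.

I am fairly confident that the usual response is right, so I would lengthen the recovery first. I would keep the other settings, follow G′ for a fixed period matching the overnight rest, say 16 hours, and report the percentage of baseline recovered at that time after the stated strain step. I would also have the technicians check the rim after the large step and repeat any run showing torn or expelled gel.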